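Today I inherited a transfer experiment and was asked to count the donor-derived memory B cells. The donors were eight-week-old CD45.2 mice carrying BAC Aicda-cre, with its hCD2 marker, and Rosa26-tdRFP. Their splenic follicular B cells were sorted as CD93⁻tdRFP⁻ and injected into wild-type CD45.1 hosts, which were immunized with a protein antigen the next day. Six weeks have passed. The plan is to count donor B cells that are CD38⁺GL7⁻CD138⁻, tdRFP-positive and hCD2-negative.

Could these cells have turned red without being activated? In an intact young mouse with this driver and a sensitive reporter, they easily could. Cre can act during B-cell development, and the resulting labeled naive cells may outnumber real memory even after transitional cells are excluded. The extent differs between laboratories, so in intact animals I would check transitional labeling and require an independent sign of memory.

Here, though, the donor cells went in already mature and tdRFP-negative. Cells labeled during development were discarded at that sort, and the host marrow has neither Cre nor reporter with which to make more. A red donor cell must have acquired its color after transfer, which is the event we want to record.

I will use the planned gate. I will take live singlets, select CD45.2⁺CD45.1⁻ B cells, and count the CD138⁻CD38⁺GL7⁻tdRFP⁺hCD2⁻ cells per spleen. Both switched and unswitched cells stay in, since further marker requirements would needlessly discard memory. I will report the total as fate-mapped donor memory.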